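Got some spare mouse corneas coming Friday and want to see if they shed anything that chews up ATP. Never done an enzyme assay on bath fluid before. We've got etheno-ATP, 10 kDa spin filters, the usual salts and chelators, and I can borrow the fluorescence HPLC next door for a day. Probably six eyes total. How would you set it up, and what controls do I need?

I'd condition buffer with each cornea, remove the tissue, then add etheno-ATP to the concentrated fluid. Use 140 mM NaCl, 5 mM KCl, 2 mM calcium chloride, 1 mM magnesium chloride, 5 mM glucose and 10 mM HEPES, pH 7.4.

Dissect gently, rinse three times and incubate each cornea in 250 µl for an hour at 37°C. Spin the fluid cold at 2,000 g for ten minutes, save a little, and concentrate the rest on prerinsed filters, making each up to 100 µl. Add etheno-ATP to 2 µM at 37°C and take 20 µl at 0, 15 and 60 minutes. Stop in 80 µl of cold 10 mM EDTA, heat at 95°C for two minutes and freeze.

Your essential control is tissue-free buffer carried through everything. Use the saved fluid, pooled, to compare untreated, boiled and 5 mM EDTA aliquots, and test the flow-through too. Check LDH if you can, since cut tissue leaks enzymes that can mimic shedding.

Run etheno-ATP, any product standards and the 60-minute samples first, as a day may allow only 25 to 30 injections. Look for ATP falling and products rising beyond the blank. Leave the leftover reactions and blank going for four hours in case activity is weak, and count mice, rather than eyes, as replicates.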